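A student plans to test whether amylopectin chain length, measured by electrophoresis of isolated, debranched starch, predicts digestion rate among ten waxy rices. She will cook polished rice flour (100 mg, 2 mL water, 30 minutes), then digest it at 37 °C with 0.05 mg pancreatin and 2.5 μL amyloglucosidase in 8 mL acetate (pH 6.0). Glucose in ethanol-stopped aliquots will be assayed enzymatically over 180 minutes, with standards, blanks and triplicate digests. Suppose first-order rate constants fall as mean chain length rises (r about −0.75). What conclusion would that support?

With ten varieties, r of about −0.75 is significant (p roughly 0.01) and accounts for about 56% of the variance in rate, though imprecisely. Could protein in the flour have produced the trend by shielding starch? It would have to differ enough to alter rates and also track chain length across varieties. Polished rice has only about 7–9% protein, mostly in discrete bodies, and waxy starch cooked for 30 minutes in twentyfold water swells and disperses readily. Protein is therefore more likely to add scatter than to create this relationship. The result supports the conclusion that, among these waxy rices, longer amylopectin chains predict slower in vitro digestion of the cooked flour.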